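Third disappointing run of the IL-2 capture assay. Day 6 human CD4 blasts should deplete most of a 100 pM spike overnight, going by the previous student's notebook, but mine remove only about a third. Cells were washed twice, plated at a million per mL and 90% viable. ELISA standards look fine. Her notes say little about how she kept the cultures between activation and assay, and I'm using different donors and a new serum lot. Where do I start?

Start by staining CD25 on the cells going into the assay. My best bet is that yours have fewer high-affinity receptors than hers did, since uptake depends on them and CD25 can fall substantially by day 6. Look at median intensity, because percent positive can hide the decline. Ask her, if you can, about bead removal, feeding, splitting and vessel.

For the next run, stagger activation of one donor so you can compare day 4 and day 6 cells together. Keep them at 0.5 to 1 million per mL, with 50 to 100 IU/mL IL-2 every two days. If day 4 cells have more CD25 and clear the spike, use them or restimulate older cultures two to three days beforehand. If you shake or rock your cultures, compare a matched stationary plate too, since agitation can lower CD25 despite added IL-2, though not in every setup.

The next suspect is extra IL-2 masking uptake, either carried over or secreted by cells still attached to beads. Include cells without a spike, and if you find IL-2 there, remove beads thoroughly, wash three times and rest for two to four hours. Also incubate the spike without cells, as your reference for depletion. It should read about 1.5 ng/mL, and good standards won't reveal an overly strong spike.

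Only then would I compare serum lots and additional donors. If uptake is simply slow, double the cell density or reduce the spike to 30 pM, sampling at 4 hours and overnight.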